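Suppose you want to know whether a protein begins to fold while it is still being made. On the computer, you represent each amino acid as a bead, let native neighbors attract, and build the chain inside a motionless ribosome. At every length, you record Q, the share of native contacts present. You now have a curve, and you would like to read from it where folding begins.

That curve reflects travel along the tunnel as well as folding. Add beads before their predecessors diffuse away, and they seem to jam together, creating extra contacts. So haste can exaggerate structure, even when true folding awaits release. The evidence is slim, so check your own system. Grow a few dozen independent chains at your chosen pace, and a few dozen ten times more slowly. Compare average Q, length by length, with error bars. If the quick curve lies higher, slow down and retest. Keep the fastest pace that matches its slower partner.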